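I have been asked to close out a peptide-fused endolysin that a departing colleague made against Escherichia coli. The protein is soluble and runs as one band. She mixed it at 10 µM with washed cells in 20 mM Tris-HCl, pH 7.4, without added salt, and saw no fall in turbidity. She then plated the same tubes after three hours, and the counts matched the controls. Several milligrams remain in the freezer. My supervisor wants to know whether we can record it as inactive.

Her two negatives came from the same tubes, so they describe one condition. Plating catches killing that turbidity misses, but it cannot reveal what the protein would do in another solution. Even without salt, a fusion can do nothing in Tris at pH 7.4 and kill by several logs in HEPES at that pH, or in Tris at 8.0. I need to vary buffer, pH and time together. The evidence is narrow and the mechanism unsettled, so I cannot predict the winner, even from the unfused parent.

1. I will suspend washed cells at about a million CFU/mL in 20 mM Tris and 20 mM HEPES, each at pH 7.4 and 8.0. If protein allows, I will add pH 6.0, pH 9.0 and water. I must check pH at 37°C, since Tris loses about 0.03 units per degree of warming and buffers weakly at the extremes.

2. Each condition gets an enzyme tube and a control with an equal volume of storage buffer, carrying in as little salt as possible.

3. I will sample at 0, 1, 3, 6 and 12 hours at 37°C, neutralize and plate. Log reduction is log10(control CFU/treated CFU) for the same buffer, pH and time. Empty plates get reported using the detection limit, and conditions with dying controls get excluded.

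4. If killing appears, I will titrate from 2.5 to 40 µM in the best condition compatible with our use. The highest dose may not work best.

5. I will require a one-log reduction, fixed now, in three independent cultures. Any ranking against our other fusions needs the same conditions for all.

6. I will test the application's salts, soil, temperature, contact time and strains separately, because activity in dilute buffer may vanish there.

A confirmed rescue goes down as "conditionally active." If everything stays negative, I will drop it and write "no detectable killing," listing what I tried.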